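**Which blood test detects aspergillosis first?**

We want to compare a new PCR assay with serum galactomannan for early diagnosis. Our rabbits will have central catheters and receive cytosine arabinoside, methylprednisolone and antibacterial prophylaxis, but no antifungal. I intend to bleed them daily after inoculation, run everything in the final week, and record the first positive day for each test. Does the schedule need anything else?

**Best answer:** It needs galactomannan results in hand before you inoculate. Some rabbits on that regimen have an index above 3 while still uninoculated, and it remains flat throughout. Your schedule would score them as detected on day one, unfairly favoring galactomannan. It can affect as many as one in three, but this hasn't been surveyed systematically, and your colony, feed and kit may behave differently.

Test every rabbit at delivery, repeating positives during acclimatization, and test again once preparation is complete. The readings are most likely spurious, but their cause remains open, so a negative delivery sample isn't enough. Disqualify anything above 3 and repeat lower positives, as there is no settled screening threshold.

If rabbits stay positive from delivery, check the supplier and feed and try screened spares, which costs animals and may or may not preserve your data. If they become positive during preparation, test the drugs and fluids and review the feed before preparing more.

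Start the diagnostic comparison only in rabbits with negative baselines, and leave their daily sera for the final week.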